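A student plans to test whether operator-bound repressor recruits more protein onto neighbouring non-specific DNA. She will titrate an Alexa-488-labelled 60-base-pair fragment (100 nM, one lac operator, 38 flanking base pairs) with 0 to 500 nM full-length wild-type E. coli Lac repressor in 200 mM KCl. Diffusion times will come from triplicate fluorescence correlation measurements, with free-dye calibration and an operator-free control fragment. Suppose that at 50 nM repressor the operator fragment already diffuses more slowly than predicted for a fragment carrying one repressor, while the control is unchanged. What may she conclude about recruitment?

Wild-type Lac repressor is a tetramer with two DNA-binding heads, so it can hold two operator fragments at once. With 100 nM operator and 50 nM repressor, DNA is plentiful enough to favour this bridging. Bridged complexes diffuse more slowly and carry two dyes, giving each about four times the weight in the correlation curve. Bridging requires operators, so the control would remain unchanged.

She therefore cannot conclude that recruitment occurs, because one tetramer joining two fragments could explain the result. She should check for increased brightness per particle and fewer particles, then repeat with a dimeric repressor lacking the tetramerisation helix. Extra slowing that persists would support recruitment.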